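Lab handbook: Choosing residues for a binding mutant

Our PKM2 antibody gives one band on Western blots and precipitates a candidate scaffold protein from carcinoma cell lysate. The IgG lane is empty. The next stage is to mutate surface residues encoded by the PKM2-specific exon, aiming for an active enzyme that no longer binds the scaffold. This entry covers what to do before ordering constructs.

A partner band arises when the partner accompanies anything the antibody captures. An antibody selective on denatured protein may also capture native PKM1, which IgG cannot reveal. If PKM1 carries the scaffold, you could be mutating the wrong region.

1. Probe input, IgG and IP lanes for scaffold, PKM2 and PKM1 with selective detection antibodies. Use duplicate membranes because the isoforms migrate together.
2. Keep the PKM1 blot even if its input looks blank, because precipitation concentrates scarce proteins.
3. Repeat the pulldown identically in PKM2-knockout lysate. This matters most, because wild-type lysate cannot distinguish direct PKM1 capture from mixed oligomers. Knockdown leaves some bait behind.
4. Compare PKM1 in both inputs. Losing PKM2 can raise it, exaggerating cross-capture.
5. Proceed if PKM1 and scaffold vanish from the knockout IP but remain in its input, since recovery then depends on PKM2.
6. Hold the order if both persist above IgG. PKM2 may still associate, but the isoform is unresolved. Pull down each tagged isoform separately at comparable expression before choosing residues.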